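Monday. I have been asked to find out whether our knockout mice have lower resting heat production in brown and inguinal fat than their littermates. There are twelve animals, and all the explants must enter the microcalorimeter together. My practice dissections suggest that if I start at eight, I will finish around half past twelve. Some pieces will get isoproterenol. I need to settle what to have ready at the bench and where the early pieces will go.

Basal heat depends on how the tissue waited. Hours on ice, even in preservation buffer, can halve it in brown fat despite rewarming, whereas warm, fed explants from both depots stay close to fresh. I will therefore put every piece straight into high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin at 37 °C, and load within six hours. Isoproterenol cannot reassure me, because stimulated output survives chilling. Since the evidence is limited, I will compare basal heat per gram between early and last-minute pieces of matching depot and genotype.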